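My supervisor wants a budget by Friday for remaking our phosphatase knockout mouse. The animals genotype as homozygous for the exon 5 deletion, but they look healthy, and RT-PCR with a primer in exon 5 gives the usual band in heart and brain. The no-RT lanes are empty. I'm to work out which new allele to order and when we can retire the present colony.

Keep the colony and identify that band before ordering anything. That will be my advice, because retrocopies, spliced messages reinserted elsewhere in the genome, survive knockouts and can retain both primer sites. Their RNA gives full-sized products that no-RT controls cannot flag, as happens with mouse Rap1a. I'll search assemblies for intronless matches to our mRNA, then clone the band and sequence several clones. If all carry copy-specific variants, this band gives us no reason to rebuild. Parental sequence would send me looking for contamination, misgenotyping or incomplete deletion.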